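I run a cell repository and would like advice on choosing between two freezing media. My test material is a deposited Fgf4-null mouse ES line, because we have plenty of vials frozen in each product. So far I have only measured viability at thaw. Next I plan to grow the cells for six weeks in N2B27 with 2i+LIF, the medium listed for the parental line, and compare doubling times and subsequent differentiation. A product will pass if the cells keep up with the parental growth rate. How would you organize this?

Add 10% fetal bovine serum to the 2i+LIF from the moment you thaw, and plate on fibronectin. Without serum, Fgf4-null cells may become very slow over prolonged culture, even with MEK already inhibited. You could mistake that for lasting freezing damage and reject two good products.

Next, thaw several vials per product and use one serum lot and one seeding density throughout. At each passage, calculate F as cells recovered divided by cells plated. The doubling time over an interval t is t × ln(2)/ln(F). Never dilute a culture beyond 1:F.

Change your pass criterion as well. Serum may not bring this line up to the parental rate, so compare the products with each other, or with the same mutant kept in continuous culture with serum.

Switch to serum-free 2i+LIF at least one day before starting differentiation, since serum could influence the outcome.

Finally, the growth problem is a practical observation from one group, and its timing has not been established. A serum-free sister culture from each thaw will show whether it affects your deposit.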